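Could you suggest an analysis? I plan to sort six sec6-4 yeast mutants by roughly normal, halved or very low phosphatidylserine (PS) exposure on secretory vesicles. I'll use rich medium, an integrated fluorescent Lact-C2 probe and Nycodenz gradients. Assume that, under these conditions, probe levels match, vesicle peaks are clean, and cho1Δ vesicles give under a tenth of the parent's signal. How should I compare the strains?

You'll be translating total brightness into the amount of one lipid, which misleads if a substantial share comes from elsewhere. That share stays behind as the lipid disappears and hides the loss. In synthetic medium it may amount to two-thirds of the parent's signal, making subtraction of a PS-free control from the same medium essential.

Your cho1Δ figure settles this, because that strain makes no PS. In your rich medium, over nine-tenths of the parental signal depends on PS, so a true halving should read between 50% and 55%, well within your broad categories.

The direct comparison will do. Measure fluorescence and phospholipid phosphate in the vesicle peak and its neighbouring fractions, take their ratio, and divide each mutant's value by the parent's.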